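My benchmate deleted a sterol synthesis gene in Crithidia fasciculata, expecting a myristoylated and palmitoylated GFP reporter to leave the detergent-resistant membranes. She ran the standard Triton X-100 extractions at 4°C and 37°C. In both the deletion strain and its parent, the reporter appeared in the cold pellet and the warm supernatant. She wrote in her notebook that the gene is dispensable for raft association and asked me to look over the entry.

Her blots establish that the reporter is detergent resistant in both strains, but say little about how strongly. Extraction at 4°C is gentle enough to spare a tenuous association, while 37°C is harsh enough to destroy a healthy one. Both push her toward finding no difference.

I would repeat the experiment with a middle temperature. The suggested 20°C rests on slim evidence, so she should first take the parent through, say, 15, 20 and 25°C, and settle on the point where a soluble band begins to grow.

She should then suspend washed, mid-log cells at 10⁷/mL in 1% Triton in PBS, already at temperature, and hold them in a regulated block for 10 minutes. After separating and blotting matched fractions, she can subtract background, divide pellet by soluble signal, and run Welch's t-test on a minimum of three independent cultures per strain. A cytosolic GFP control should remain soluble throughout.

If the deletion strain releases more reporter only in the middle condition, her entry should say that association is weakened but not abolished. That would not, by itself, prove sterols responsible.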